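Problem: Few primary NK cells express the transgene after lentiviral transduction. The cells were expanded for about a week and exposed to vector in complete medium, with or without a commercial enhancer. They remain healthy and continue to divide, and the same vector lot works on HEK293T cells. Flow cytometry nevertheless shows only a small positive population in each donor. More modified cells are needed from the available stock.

Use a BaEV-pseudotyped vector and adjust the transduction mixture to about 3 centipoise (cP) with methylcellulose. Normal medium is too thin for efficient transduction. Correcting it typically gives around fivefold improvement or more, without evident toxicity, whereas extra vector or enhancers achieve less.

1. Check the envelope. VSV-G vectors barely respond because NK cells have little of their receptor. Titre on NK cells, since HEK293T values mislead.
2. Calibrate 0.1–0.8% dilutions of a 3% stock (approximately 56 kDa) by capillary viscometry at 37°C. Calculate cP as 0.69 times the sample-to-water time ratio, then interpolate log viscosity against concentration.
3. Mix 100,000 cells, vector, stock and medium to reach 3 cP in 200 µL overall, with 100 U/mL IL-2. Leave out enhancers, and avoid overshooting the viscosity.
4. Wash in warm medium at 24 hours. A second day adds nothing.
5. Assess viability, positive cell numbers and killing near day nine, once carried-over protein has faded.

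Support comes from small in vitro work, so include a donor-matched unthickened control. If nothing improves, check receptor expression, final viscosity and whether the dose is saturating.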